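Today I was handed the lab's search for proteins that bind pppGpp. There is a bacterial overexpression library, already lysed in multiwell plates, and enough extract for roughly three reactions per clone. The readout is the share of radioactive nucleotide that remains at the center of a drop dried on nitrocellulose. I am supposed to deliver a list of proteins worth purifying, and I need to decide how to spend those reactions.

Triplicates are tempting, but what else in these extracts binds my probe? Host GTP-binding proteins do, and clones overproducing such proteins will stretch the plate distribution in every replicate. A selective binder could stay below threshold all three times. If I save GTP competition for the winners, that protein never gets its chance.

So two reactions per clone are committed now, one with no competitor and one with 100 µM unlabeled GTP. I need the plain one because GTP also hides real targets that accept both nucleotides.

Within each plate and condition, I will compute Z as fraction bound minus the mean, divided by the standard deviation, ignoring added controls. Exceeding 2.5 once is enough to advance. I will read the raw fractions too, in case only the spread changed, and settle things with purified-protein curves and competition.

The background explanation is plausible but unproven, so I will pilot first. Empty vector and a GTPase should fall with GTP while a known selective binder remains clear. Failing that, I will vary the concentration.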